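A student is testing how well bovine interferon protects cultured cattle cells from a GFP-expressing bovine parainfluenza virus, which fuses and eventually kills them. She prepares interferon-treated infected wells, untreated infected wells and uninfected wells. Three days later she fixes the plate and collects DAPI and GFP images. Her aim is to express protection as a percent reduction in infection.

**1. Why might counting green cells understate protection?**

Dying syncytia can stay attached after their GFP has gone, so their nuclei are scored as uninfected. Untreated wells probably reach this stage first. If half their infected cells were dark, a treatment that halved infection and left it all bright would appear useless.

**2. What should she measure?**

She should locate syncytia using only DAPI, by grouping tightly packed nuclei. Her distance and size limits should capture hand-marked syncytia and almost nothing in equally crowded uninfected wells. She then reports syncytium number and area, GFP area and total nuclei per imaged area. Her infection score is the fraction of nuclei that are green or within a syncytium, each counted once. Protection is 100 × (untreated − treated) / (untreated − uninfected), using the plate's control means.

**3. How can she tell whether this matters in her cultures?**

The evidence comes from a different virus and cell line, so she should overlay both masks and count dark syncytia in each condition. If they are rare, clustering adds little.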